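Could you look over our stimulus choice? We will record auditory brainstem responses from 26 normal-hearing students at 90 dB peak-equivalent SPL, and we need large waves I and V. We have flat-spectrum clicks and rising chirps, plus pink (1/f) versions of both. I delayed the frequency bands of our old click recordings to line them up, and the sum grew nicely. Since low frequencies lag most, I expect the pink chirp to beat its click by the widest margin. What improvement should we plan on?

Your shifted sum would overstate the benefit and probably favor the wrong spectrum, because it assumes each band keeps its size. Intense low frequencies also excite the cochlear base. A chirp separates that drive from the base's own high-frequency drive, which is probably why basal responses shrink. Pink weighting deepens the loss, to perhaps a third in the highest band, without raising the percentage apical gain.

Plan on substantial wave-V gain and smaller wave-I gain with white chirps. With pink, expect modest wave-V gain and little or none for wave I. The evidence is thin, so run a pilot.

Match each click and chirp in magnitude spectrum and energy. Record both in quiet and in spectrally matched noise highpassed at 0.5, 1, 2, 4 and 8 kHz, then subtract successive responses. Align click and chirp within each band, and integrate absolute amplitude over about 2–5 ms for wave I and 5–9 ms for wave V. Calculate 100 × (chirp − click)/click, bootstrapping over students. Negative basal values reveal the loss that shifting misses.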